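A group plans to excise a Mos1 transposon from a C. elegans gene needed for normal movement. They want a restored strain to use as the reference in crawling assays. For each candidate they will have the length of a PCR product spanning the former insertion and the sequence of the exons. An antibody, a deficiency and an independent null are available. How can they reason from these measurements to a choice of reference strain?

A band arises when two primers bind and polymerase copies the DNA between them. Its position on a gel gives the approximate length of that DNA. The method follows from this.

1. A wild-type-sized product from a homozygote shows that the element has left that interval. It says nothing about DNA outside it and can miss tiny changes inside.

2. Exon sequencing adds that the coding sequence is intact. Making protein also requires transcription, RNA processing and translation, which neither test measures.

3. Both results can therefore be normal when protein is missing. This happens in Drosophila Minos excision lines, although the responsible DNA change is uncertain. For Mos1 in worms it is a risk to check, with no rate to assume.

4. A reference needs a working gene, so function must be observed directly. This is the deciding step. Validate the antibody on worms lacking the gene, then compare staining and movement in homozygous candidates, wild type and the null.

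5. Low signal could reflect this gene, another locus or poor staining. Repeat the stain, then cross the candidate to the deficiency and the independent null. Neither supplies a working copy, so normal staining and movement in the appropriate progeny point to a background mutation or technical problem. Persistent defects implicate the gene. Keep such a line, test cDNA rescue and stain the other candidates.

6. Those tests locate the defect without identifying it, and absent staining cannot separate a null from a strong hypomorph. Sequence the whole region, with introns, beside wild type and a phenotypically normal excision. Examine noncoding changes for conservation and search for rearrangements. A genetically confirmed allele is worth keeping whatever its sequence shows.

None of this proves that staining is the better first screen. The group should shortlist by PCR, then adopt a strain whose sequence, protein and movement are all normal.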